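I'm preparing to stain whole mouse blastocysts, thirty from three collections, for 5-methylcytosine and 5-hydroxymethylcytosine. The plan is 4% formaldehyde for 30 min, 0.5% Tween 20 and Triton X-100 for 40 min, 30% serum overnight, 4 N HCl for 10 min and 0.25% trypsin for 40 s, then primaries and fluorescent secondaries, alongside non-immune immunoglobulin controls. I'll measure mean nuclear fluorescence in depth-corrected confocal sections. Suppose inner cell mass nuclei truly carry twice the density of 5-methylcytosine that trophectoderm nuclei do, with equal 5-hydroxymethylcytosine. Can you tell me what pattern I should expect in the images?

You should see a compact cluster of inner cell mass nuclei roughly twice as bright for 5-methylcytosine as the surrounding trophectoderm nuclei, after background subtraction. The 5-hydroxymethylcytosine signal should be similar in both lineages, and the non-immune controls should show only faint background.

Antibodies do have to pass the trophectoderm to reach the inner cells, and poor access would shrink the difference. That is unlikely here, because the inner cell mass is only a few cells deep and 40 minutes in detergent thoroughly permeabilizes a fixed blastocyst. The acid and brief trypsin treatment then expose the modified bases. Your 5-hydroxymethylcytosine antibody has to make the same journey, so even staining in that channel would also confirm access.

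Depth correction handles the optical dimming of deeper nuclei, and mean fluorescence reflects the density you are comparing. With unsaturated images, expect inner cell mass to trophectoderm ratios near 2 for 5-methylcytosine and near 1 for 5-hydroxymethylcytosine, with some scatter among embryos.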